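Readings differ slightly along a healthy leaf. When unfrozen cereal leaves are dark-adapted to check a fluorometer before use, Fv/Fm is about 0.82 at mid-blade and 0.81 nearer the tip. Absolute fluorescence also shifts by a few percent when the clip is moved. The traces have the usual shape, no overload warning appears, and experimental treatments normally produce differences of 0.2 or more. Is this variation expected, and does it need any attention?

Yes, this is expected, and it needs no correction. Healthy, dark-adapted cereal leaves usually give an Fv/Fm of about 0.79 to 0.84, so both readings are right where they should be. With normal traces and no overload warning, the fluorometer has passed its check and you can go ahead.

A cereal leaf grows from its base, so the tip is the oldest tissue and has often had more light exposure. That can easily account for a difference of 0.01, which is also close to ordinary repeatability. Absolute fluorescence shifts because each clip position samples slightly different chlorophyll content, thickness and veins, and the leaf never sits at exactly the same angle. Those effects change Fo and Fm largely in proportion, so they mostly cancel in the ratio. The variation you see is at most a twentieth of your usual treatment effect.

For the experiment itself, simply measure at a consistent position, such as mid-blade on the youngest fully expanded leaf. Make sure the leaf fills the clip opening, dark-adapt for the same 20 to 30 minutes, and keep the instrument settings constant. If you repeat a reading on the same spot, let it dark-adapt again, because the saturating flash briefly affects the next measurement. Consistent placement matters more after freezing, when injury can be patchy and tips may suffer more. On those leaves, averaging two or three predetermined spots gives a fairer value, with the average counted as one observation.

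It is handy to note today's values as a baseline and include a few unfrozen leaves in each session. You would only need to look further if those controls began reading consistently below about 0.78, or if the traces changed shape or overloaded.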